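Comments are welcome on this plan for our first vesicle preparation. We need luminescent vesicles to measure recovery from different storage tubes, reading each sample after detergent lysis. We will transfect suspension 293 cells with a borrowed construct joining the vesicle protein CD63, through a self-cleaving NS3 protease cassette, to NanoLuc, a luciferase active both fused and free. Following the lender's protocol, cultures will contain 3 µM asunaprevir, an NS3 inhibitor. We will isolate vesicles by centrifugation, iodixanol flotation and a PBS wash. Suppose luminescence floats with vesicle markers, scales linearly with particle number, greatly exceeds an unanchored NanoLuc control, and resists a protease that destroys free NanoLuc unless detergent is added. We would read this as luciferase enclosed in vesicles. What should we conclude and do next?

The feature that deserves a closer look is the cleavable linker. Asunaprevir holds NS3 inactive during culture, so NanoLuc stays attached to CD63 while vesicles form. Flotation and washing will remove the drug, and the cassette may then cut itself. Your final preparation could therefore contain fused enzyme, free enzyme or a mixture that changes during storage.

Would that undermine your reading? From known CD63 topology, both ends face the cytosol and hence the vesicle lumen, so cleavage after isolation should release NanoLuc inside the vesicle. A protein of about 19 kDa will not readily cross an intact membrane. Because it is active in both forms and you lyse every sample before reading, neither its attachment nor substrate entry should matter much. Keeping asunaprevir in every buffer would preserve a linkage that your measurement does not require.

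Could the signal instead come from enzyme stuck to the outside, or from aggregates? Flotation with vesicle markers argues against dense aggregates, and the weak unanchored control argues against nonspecific carryover. Linearity with particle number would prove little alone, but the protease result is much more discriminating. The enzyme is protected until detergent is added, which is what membrane enclosure predicts and surface adsorption does not.

The remaining question is whether the readout suits your purpose. Luminescence after lysis reports how much label you retrieve from a tube, so vesicles lost to the wall will lower it as intended. It would not by itself show that every recovered vesicle was intact, but you are asking about recovery, and that does not call for a different preparation.

I would conclude, with good confidence, that you have luciferase enclosed in vesicles, without claiming that it remains joined to CD63. Go ahead with the preparation as written. Divide one batch among the candidate tubes at equal volume and concentration, store them for the intended time, and then withdraw and lyse equal samples. Expressing each signal as a fraction of the starting material will give you the recovery comparison you want.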